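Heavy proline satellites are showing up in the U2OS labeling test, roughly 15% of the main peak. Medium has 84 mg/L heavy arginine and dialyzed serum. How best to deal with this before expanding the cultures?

Add 200 mg/L unlabeled L-proline to both the heavy and light media, and repeat the small labeling test before expanding. The cells are converting heavy arginine to proline, which is common when arginine is plentiful and proline is scarce. DMEM contains no proline, and dialysis removes it from the serum. At 15%, the conversion is worth fixing, since it takes signal from the heavy peak and biases ratios, especially for peptides with several prolines.

Make a 20 g/L stock in water or PBS, filter sterilize it and use it at 1:100. Keep arginine at 84 mg/L for now, as proline alone usually does the job. Heavy proline already in proteins has to be diluted out, so allow at least five or six doublings, about a week for U2OS, with fresh medium every two or three days.

For the retest, run a digest of the heavy cells alone. Search with heavy proline as a variable modification, using +6.014 Da for Arg10 or +5.017 Da for Arg6, and inspect a few abundant proline-containing peptides by eye. Aim for satellites below about 1 to 2% and incorporation above 95%, checking arginine and lysine peptides separately. Then run a 1:1 mix with light cells to confirm that peptides with and without proline give the same ratio.

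If satellites persist, lower arginine to 42 or 28 mg/L in both media while keeping the proline. Testing these in spare wells now could save a week. Choose the highest concentration that gives clean spectra, and check growth and morphology, since too little arginine slows the cells. For samples that cannot be repeated, add the satellite intensities back to the heavy signal or quantify using only proline-free peptides, at some cost in coverage.

Once the test passes, freeze several vials of labeled cells in heavy medium with dialyzed serum and DMSO, so the next experiment can start without relabeling.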